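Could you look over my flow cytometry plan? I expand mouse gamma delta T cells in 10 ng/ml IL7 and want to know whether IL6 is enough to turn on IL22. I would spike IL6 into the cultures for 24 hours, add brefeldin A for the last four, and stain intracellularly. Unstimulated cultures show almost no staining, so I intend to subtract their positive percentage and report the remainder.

Add a matching set of samples without IL7. It can cooperate with IL6 while producing hardly any staining itself, and that joint signal would survive your subtraction.

Wash the cells thoroughly and divide them into IL7-free medium, returning 10 ng/ml IL7 to one half. Give each half 0, 1, 10 or 50 ng/ml IL6, diluted without IL7, plus separate IL23 positive controls. The lower doses can expose cooperation that saturation conceals.

Stain as planned, adding a viability dye and counting beads. Record both the percentage and the number of live IL22-positive cells. Within each half, subtract the zero-IL6 value. The increase without IL7 answers your question. If the increase with IL7 is reproducibly larger, the response is more than additive.

Check that deprived cells survive and still respond to IL23, since losing responders would give the same pattern. If they falter, shorten the incubation or use the least IL7 that sustains them, and state that condition. This synergy is known from one mouse lymphoma line, so your cells may or may not show it.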